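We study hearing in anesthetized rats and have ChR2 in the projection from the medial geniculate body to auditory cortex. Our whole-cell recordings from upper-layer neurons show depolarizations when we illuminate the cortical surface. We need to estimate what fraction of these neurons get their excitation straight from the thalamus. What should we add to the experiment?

Add 1 mM TTX to the exposed cortex after collecting baseline responses at roughly 20 mW. When current steps stop producing spikes, stimulate identically and count surviving EPSPs as direct. Omit the 4-AP familiar from slice work, because brightly lit terminals in vivo can still release transmitter while polysynaptic transmission fails.

If baseline onsets separate the groups, perhaps around 5 ms, score later cells by latency under that same light.

Support comes from mouse motor cortex, so verify a known direct connection in your rats. Should it fail, examine illumination and expression before considering 4-AP.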